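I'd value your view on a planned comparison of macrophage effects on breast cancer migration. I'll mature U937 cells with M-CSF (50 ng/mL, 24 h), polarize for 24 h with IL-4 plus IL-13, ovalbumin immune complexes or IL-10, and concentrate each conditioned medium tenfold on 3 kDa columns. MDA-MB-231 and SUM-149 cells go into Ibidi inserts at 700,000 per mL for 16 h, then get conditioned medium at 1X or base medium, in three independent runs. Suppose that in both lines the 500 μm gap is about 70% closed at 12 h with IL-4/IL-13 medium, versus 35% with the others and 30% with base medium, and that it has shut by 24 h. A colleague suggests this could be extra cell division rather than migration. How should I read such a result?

The first comparison is between distance covered and time available. Closing 70% of a 500 μm gap means that each edge advances 175 μm in 12 h, about 15 μm per hour, against roughly 7 μm per hour at 35%. Both are ordinary crawling speeds for these lines, and the difference to explain is nearly 90 μm per edge.

Division is slower. With doubling times of roughly 25 to 35 h, cell numbers rise by about 30% in 12 h. Shortening a 30 h doubling time to 24 h immediately would add only about 7% more cells than in the control. If a strip roughly 200 to 300 μm deep feeds each edge, that supplies around 20 μm of extra advance. Explaining the whole difference would need something like a doubling every 12 to 15 h, which is implausible, particularly as cells stimulated to enter the cycle take many hours to reach mitosis. By 24 h division matters more and the closed gap has saturated the measurement.

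A separate question is what drives the movement. IL-4 and IL-13, at roughly 12 to 15 kDa, are retained by a 3 kDa membrane. If the polarizing medium is collected directly, dilution to 1X returns any unconsumed cytokine to about its culture concentration, which could act on the cancer cells. Washing the macrophages and collecting in fresh medium would largely remove it. Otherwise, a cell-free cytokine medium passed through the same columns is needed before crediting macrophage secretions.

The result is best read as roughly twofold faster migration in the IL-4/IL-13 conditioned medium, with proliferation making a minor contribution at most. The 12 h values are the ones to report, and a parallel 12 h cell count would be enough to answer the colleague.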